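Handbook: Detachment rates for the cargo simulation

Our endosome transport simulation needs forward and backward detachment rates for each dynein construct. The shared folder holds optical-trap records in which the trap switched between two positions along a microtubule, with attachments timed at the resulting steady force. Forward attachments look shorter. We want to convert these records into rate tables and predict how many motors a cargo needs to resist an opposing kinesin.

Check the rates with slow ramps before simulating. A trap jump loads the bond at thousands of pN/s and may change how it breaks. The simulation could inherit an asymmetry that gentle loading never produces.

1. Using the same preparation, fix the trap and sweep the stage both ways. A stiffness of 0.06 pN/nm at 90 nm/s gives about 5–6 pN/s, avoiding the spike.
2. Accept only attachments starting at zero force, so that all share a loading history.
3. Fit the final 200 ms before each rupture to obtain the loading rate r(F), because compliance lowers it.
4. Compute each direction's detachment rate as k(F) = r(F)p(F)/S(F), where p is the rupture-force probability density and S is the fraction surviving to F. Bootstrap intervals to carry uncertainty into the predictions.
5. Overlay jump and ramp rates for each direction. This discrepancy is established for only one dynein fragment, so yours may agree.
6. If they agree, use either set. Otherwise, label the asymmetry protocol dependent and use ramp rates for gradually loaded cargo.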